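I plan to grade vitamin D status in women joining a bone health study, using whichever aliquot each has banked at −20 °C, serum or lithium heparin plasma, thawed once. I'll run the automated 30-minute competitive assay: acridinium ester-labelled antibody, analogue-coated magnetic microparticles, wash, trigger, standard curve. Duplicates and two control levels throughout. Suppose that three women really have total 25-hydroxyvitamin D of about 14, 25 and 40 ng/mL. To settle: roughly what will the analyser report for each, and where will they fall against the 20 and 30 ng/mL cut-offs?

Let's start with how the signal arises. The assay releases 25-hydroxyvitamin D from its binding protein, and the freed analyte competes with the analogue on the particles for labelled antibody. We wash, trigger and measure the light from what stays bound. More vitamin D gives less light, and the standard curve converts that back into concentration.

Now we have two sample types, so could heparin or fibrinogen alter the binding? Neither resembles the analyte, the sample is diluted in reagent, and the wash removes most of the matrix before the flash. Lithium heparin also adds negligible volume, and both types are routinely accepted for these assays, as we can confirm in the kit insert. We would expect a difference of roughly a few percent. To cross a cut-off, 14 must rise by 43%, 25 must move by 20%, and 40 must fall by 25%, so that is far too small. We should simply mix the thawed aliquots and spin out any fibrin.

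What about storage? We would need to lose a fifth of the analyte to reclassify even the middle woman. Protein-bound 25-hydroxyvitamin D is very stable, and a sealed aliquot kept at −20 °C and thawed once should lose little.

Finally, we allow for immunoassay bias. Under-recovery of the D2 form or unusually high binding protein can matter with ergocalciferol treatment or pregnancy, but nothing here points to either. Ordinary error of roughly 10% would mainly affect women much closer to a cut-off than these three.

So we expect reports of about 14, 25 and 40 ng/mL, roughly within 12–16, 22–28 and 36–44, from either serum or plasma. The first woman falls below 20 (deficient), the second between 20 and 30 (insufficient), and the third above 30 (sufficient). We can use whichever aliquot is banked.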